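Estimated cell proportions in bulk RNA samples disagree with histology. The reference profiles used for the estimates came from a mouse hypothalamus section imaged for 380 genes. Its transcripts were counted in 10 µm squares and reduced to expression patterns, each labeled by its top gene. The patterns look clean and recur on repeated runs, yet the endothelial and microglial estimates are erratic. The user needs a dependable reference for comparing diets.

**Likely cause.** Some reference patterns may represent single genes. Squares as small as cells often contain too few molecules for markers to covary. Clean, repeatable patterns do not exclude this, because nearly empty squares appear pure and an abundant gene reproduces well.

**Diagnosis.** Recount at 10, 20, 30, 40, 60 and 90 µm, omitting squares with fewer than five transcripts. Normalize all genes with sctransform and run independent component analysis with roughly 100 components. Make each component's most extreme weight positive and require kurtosis above 3. A gene contributes when |loading − mean loading| is at least three times that component's standard deviation of loadings. Compare, across widths, the percentages of components with one contributor and with three at most. A steep increase toward 10 µm supports this explanation.

**Remedy.** Rebuild the reference safely above that increase. Around 40 µm is a reasonable first choice, as the analysis can separate scattered cell types from mixed squares, but the limit may differ by panel. Confirm that endothelial and microglial components each contain several appropriate markers before estimating proportions again.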